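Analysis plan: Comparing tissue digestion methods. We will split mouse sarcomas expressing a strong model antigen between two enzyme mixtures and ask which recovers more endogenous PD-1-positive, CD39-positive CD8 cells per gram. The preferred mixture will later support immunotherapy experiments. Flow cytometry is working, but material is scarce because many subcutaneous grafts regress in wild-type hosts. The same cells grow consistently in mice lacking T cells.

Donors will receive 200 µg of depleting anti-CD8 intraperitoneally once, at inoculation, since larger inocula can still be rejected. Because evidence across lines is limited, an isotype-controlled pilot will check whether every graft establishes. We will compare yields within tumors around week three, after confirming blood recovery, expecting plentiful CD8 cells carrying exhaustion markers.

Subsequent therapy analyses will compare responses and tumor-specific CD103 staining against identically treated, undepleted mice. Interrupting immunity at implantation can prevent cures by radiation plus anti-CTLA4, although beginning that combination three weeks after depletion is untested.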